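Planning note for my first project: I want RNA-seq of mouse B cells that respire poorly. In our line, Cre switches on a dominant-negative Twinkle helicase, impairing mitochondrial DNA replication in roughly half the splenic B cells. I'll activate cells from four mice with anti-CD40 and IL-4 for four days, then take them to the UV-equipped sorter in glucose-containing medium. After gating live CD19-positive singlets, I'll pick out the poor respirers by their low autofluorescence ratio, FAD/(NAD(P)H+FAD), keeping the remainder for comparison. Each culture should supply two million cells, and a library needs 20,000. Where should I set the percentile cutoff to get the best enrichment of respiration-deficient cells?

I need 20,000 of two million cells, so the arithmetic allows a cutoff as low as 1%, or a few percent after gating and sorting losses. That only helps if the lowest ratios belong to the deficient cells.

About half the cells start with impaired mitochondrial DNA replication, but they lose respiration only as their existing genomes and respiratory complexes are diluted or turned over. Four days of proliferation should promote that, while also letting unaffected cells outgrow them. The worst affected may die and leave through my live gate. I therefore can't assume that half the cells reaching the sorter are deficient.

The optical logic is reasonable, since a blocked respiratory chain accumulates fluorescent NADH and reduces flavins to their dimmer state. The UV laser can excite NAD(P)H, and glucose should sustain deficient cells while they wait. However, those cells can reoxidize cytosolic NADH by making lactate, and chronic adaptation may blunt the shift. Healthy activated B cells also increase glycolysis and vary in NADPH and mitochondrial content. With a dim flavin signal, the extreme tail could largely reflect noise or activation state. My RNA-seq would then show convincing differences that I could wrongly attribute to respiration, and four mice would simply reproduce the bias. The remainder would also contain every deficient cell I missed.

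Tightening the gate cannot resolve this, and an acute inhibitor control would show only that the sorter detects an abrupt block. I need to know what the gate collects from my own cultures.

Choosing a percentile now carries a real risk of sequencing the wrong population. I'll first sort a day-four pilot into broad ratio bins, alongside a Cre-negative culture, and measure mitochondrial DNA per cell and oxygen consumption, pooling cultures as needed. I'll put the cutoff where both fall clearly below control and compare against a bin that respires normally. If no bin separates, I won't use this ratio to select the cells.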